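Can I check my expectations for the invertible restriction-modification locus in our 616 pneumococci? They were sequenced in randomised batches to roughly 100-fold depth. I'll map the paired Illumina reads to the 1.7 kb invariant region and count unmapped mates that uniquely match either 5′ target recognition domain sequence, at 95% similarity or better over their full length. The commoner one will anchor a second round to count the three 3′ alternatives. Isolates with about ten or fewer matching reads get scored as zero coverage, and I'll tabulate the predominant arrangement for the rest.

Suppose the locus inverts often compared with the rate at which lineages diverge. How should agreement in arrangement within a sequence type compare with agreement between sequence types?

The signal begins as an arrangement in each cell, passes through colony picking and culture, and reaches the library as a possibly mixed population. Frequent inversion erases the link to ancestry, while the colony bottleneck often leaves one arrangement in the majority. The final call therefore describes the sequenced culture, which may differ from the population in the carrier.

After fragmentation, only pairs that bridge the invariant region and a neighbouring domain are useful. Could too few survive, so that intact loci score as zero? At 100-fold depth with 100-base reads, about 0.5 pairs per base point towards a given junction. A usable window of roughly 100 to 300 bases gives about 50 to 150 pairs. Requiring 95% similarity permits five mismatches per read, comfortably above ordinary sequencing error and the variation expected within one domain type. Falling to ten would take roughly a fivefold or greater loss. That could happen with an unusually short-insert library or a divergent domain, but should be uncommon, and randomised batches keep library failures from tracking lineage. Zeros are best left as uncalled until coverage of the invariant region has been inspected.

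The second round leaves behind molecules carrying the minority 5′ domain. At least half of the relevant molecules remain, so counts should usually suffice. In a nearly even mixture, this stepwise choice may miss the commonest complete arrangement, but that adds noise without creating resemblance between relatives.

Agreement within a sequence type should thus be about the same as agreement between types, with several arrangements appearing among close relatives. Both should lie near the sum of the squared overall arrangement frequencies, which is one in six if the six forms are equally common and higher if some are favoured. A lineage with a disabled recombinase or missing domain could be an exception, but the general pattern should show little relation to the phylogeny.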